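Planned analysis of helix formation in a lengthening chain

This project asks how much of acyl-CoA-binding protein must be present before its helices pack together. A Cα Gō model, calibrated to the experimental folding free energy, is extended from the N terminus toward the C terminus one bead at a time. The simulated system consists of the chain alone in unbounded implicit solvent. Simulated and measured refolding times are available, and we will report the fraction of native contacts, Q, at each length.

We will set the addition interval by ordinary rate scaling. Rapid growth can inflate Q when a chain occupies a narrow tunnel, apparently because new residues enter before earlier ones have diffused away. That mechanism requires confinement. Our chain has open solvent on every side, so there is no escape time to measure and no reason to allow extra time for transport.

The interval will equal the biological time per residue × (model refolding time / measured refolding time). This preserves the balance between synthesis and folding, which still matters because a hurried chain may have too little time to form contacts.

We will run 40 independent trajectories at the calibrated contact energy. Within each, we will average Q over the time spent at each length, then calculate the mean and standard error across trajectories. Contacts within helices and between helices will be plotted separately. The length at which interhelical contacts begin a sustained rise will be reported as the onset of packing for a free chain growing at this rate.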